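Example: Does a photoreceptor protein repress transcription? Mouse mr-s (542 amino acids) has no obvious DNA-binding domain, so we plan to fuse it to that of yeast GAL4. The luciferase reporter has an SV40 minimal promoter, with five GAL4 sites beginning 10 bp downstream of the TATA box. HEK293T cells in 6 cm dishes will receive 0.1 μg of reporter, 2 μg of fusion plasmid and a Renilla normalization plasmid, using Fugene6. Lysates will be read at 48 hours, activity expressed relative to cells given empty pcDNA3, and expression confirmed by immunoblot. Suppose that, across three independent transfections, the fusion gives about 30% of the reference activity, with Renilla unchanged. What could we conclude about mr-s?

If I wrongly called mr-s a repressor, where would the mistake have entered? Unchanged Renilla argues against toxicity or general squelching, and the blot shows that the fusion is made. Neither tells me what happens when any protein occupies those five sites, and empty pcDNA3 leaves them vacant.

Their position worries me. Transcription normally starts about 25 to 30 bp downstream of the TATA box, so an array beginning 10 bp downstream covers the start region, where TFIID and polymerase must assemble. With a twentyfold excess of fusion plasmid over reporter, I expect high occupancy. Could obstruction alone remove 70% of the activity? Up to five GAL4 dimers, each carrying two copies of a 542-residue protein, could easily do so. The Renilla promoter lacks these sites and would be unaffected.

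I could conclude only that the fusion lowers this reporter's output, quite probably by physically blocking initiation, and could not say whether mr-s is a repressor. I would move the sites upstream of a promoter with measurable basal activity, then compare the fusion with the GAL4 DNA-binding domain alone and a similarly sized inert fusion at matched expression. Repression beyond those controls, lost on a reporter without GAL4 sites, would support repressor activity.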